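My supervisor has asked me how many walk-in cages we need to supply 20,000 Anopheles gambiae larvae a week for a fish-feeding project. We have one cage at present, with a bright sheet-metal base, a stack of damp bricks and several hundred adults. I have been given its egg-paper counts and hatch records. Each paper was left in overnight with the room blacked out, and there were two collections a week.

The arithmetic looks easy: cages needed = 20,000 / (2 × eggs per collection × hatch fraction), rounded up. But can I trust the eggs per collection? Those papers sat unlit on a large reflective surface, where females often lay on the floor. I could end up ordering cages to replace eggs we are already producing and mopping away. I know of no correction factor, so I need fresh counts.

The change that matters is a dim light on the dish throughout the night. Two to three days after feeding, I'll put the dish against the bricks before dusk and aim a cool lamp at it, shaded from the metal and plugged into an untimed socket.

The support for this is only practical experience, so I'll rotate a few faint settings with unlit nights. Counts from precleaned floor patches, scaled to the full area, will let me work out dish / (dish + floor) each time. I'll settle on the least light that captures most eggs, check hatch on roughly 200 after three days, and base the cage order on those figures.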